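Seeing worms grow poorly after auxin destroys a tagged protein, you might hastily blame the protein's loss. Yet high doses of auxin from ethanol stocks also give poorer lawns of their bacterial food, for unknown reasons. They may be underfed.

Likewise, mouse B cells briefly taken out of serum switch less to the antibody IgE, despite continued stimulation, because serum supplied a helpful steroid. Each procedure quietly withdraws something its subjects rely on.

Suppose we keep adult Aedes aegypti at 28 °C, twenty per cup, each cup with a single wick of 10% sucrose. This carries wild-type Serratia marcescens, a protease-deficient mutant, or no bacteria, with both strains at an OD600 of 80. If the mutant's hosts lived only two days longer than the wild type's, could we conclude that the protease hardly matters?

Here too, delivering the treatment takes something away, and such losses get charged to the treatment. The worms lose food, the cells lose hormone, and our infected mosquitoes lose their only clean drink. How that shortens life is untested, but the cost is uneven: water can buy about three days with wild type and twelve with an attenuated mutant. We might dismiss a protease that matters greatly.

Before concluding anything, give all cups a separate feeder of sterile water throughout, and run matched cups without it. Unlike restoring a hormone, offering water may lower the dose swallowed, so plate about six guts per group after a day or two. Then test whether the gap between strains depends on water.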